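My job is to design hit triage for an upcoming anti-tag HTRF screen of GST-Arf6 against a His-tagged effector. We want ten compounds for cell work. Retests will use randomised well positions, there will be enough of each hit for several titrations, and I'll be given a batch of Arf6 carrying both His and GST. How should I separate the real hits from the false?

Edge effects come to mind first, but randomised retests should deal with them. It's tempting just to reject whatever dims the doubly tagged protein, except that I'd be using the target as its own negative control. Anything that binds it in the screen can bind it there too, and binding needn't be silent.

An Arf6 ligand might, for instance, shift the association of GST-paired molecules and reduce transfer between them. That mechanism is conjecture, but GTPase binders can inhibit these controls, so I could end up excluding the very compounds we're after.

I won't treat activity without effector as a verdict, then. Those hits stay until I've run His-GST. I'll tune dual-tagged Arf6 to the primary signal, use His-GST at the same concentration with identical antibodies and buffer, and titrate each hit in all three assays. Comparable inhibition of His-GST means rejection. If His-GST is flat, I'll test binding to GST-free Arf6 by thermophoresis before choosing the ten.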